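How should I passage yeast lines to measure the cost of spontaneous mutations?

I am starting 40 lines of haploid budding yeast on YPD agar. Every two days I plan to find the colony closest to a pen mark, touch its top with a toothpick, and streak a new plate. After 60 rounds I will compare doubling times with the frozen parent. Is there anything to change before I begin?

Best answer: Change the toothpick step. Lift the whole colony, rim included, vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, and promptly streak from that. Keep your pen mark for choosing colonies.

A colony's starved middle is thought to favor stress survival, and its edge fast growth. Touching the top 60 times can therefore select slower, hardier lines and inflate the apparent cost of mutation. Edge picking errs the other way. The evidence comes from E. coli, so measuring the effect in yeast would take parallel center-picked lines.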